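## A cross-linked complex can split on a native gel

After treatment with the amine-reactive cross-linker DSSO, native human alpha-2-macroglobulin (A2M), a 720 kDa tetramer, partly splits into dimers on pore-limited native gels. Yet it elutes as a tetramer in size-exclusion chromatography (SEC). Rejecting the batch because of the gel would waste material usable for cross-linking mass spectrometry.

One possible, untested explanation is that lysine modification weakens an interface without bridging it, and electrophoresis then separates the halves. Alternatively, some dimers may already be free in solution, too scarce or rapidly exchanging for SEC to resolve. Either way, the protein is mostly tetrameric in solution.

## Recover the intact complex by SEC

This procedure is workable for A2M, though it has not been shown to give better data than skipping SEC.

1. Treat 0.42 µM A2M with 420 µM DSSO for one hour at room temperature, then quench with 50 mM Tris-HCl. Keep a solvent-only control.
2. Run the sample on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. For another complex, choose a resin that resolves it from species of half and twice its mass.
3. Collect the intact peak, leaving out any shoulders. Digest it even if it still shows dimers on a native gel.

## Compare the peak with your control

Run treated and control protein through the column at matched concentrations. This shows whether intact complex is recoverable, but not why it splits on gels.

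- If both elute at the intact complex's expected position, digest the treated peak.
- If extra species or tailing appear, keep only well-resolved intact fractions.
- If only the treated complex is mostly lost, try less DSSO.
- If the control also dissociates, fix the preparation or column conditions before judging the cross-linking.

## Where the splitting occurs, and when to trust the gel

The splitting occurs in native A2M and one recombinant variant under these conditions. It is not known to occur in the collapsed forms produced by methylamine or trypsin, which cross-link more readily across the tetramer. Whether it extends to other complexes, cross-linkers, doses or gel systems is not established.

Take larger species seriously. DSSO joins a small amount of trypsin-cleaved A2M into pairs of tetramers, which you should remove by SEC.

When a native gel shows subcomplexes after cross-linking, run SEC before discarding anything. Reject the batch if the control stays intact but too little treated complex can be recovered. If you recover enough intact complex, digest it.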